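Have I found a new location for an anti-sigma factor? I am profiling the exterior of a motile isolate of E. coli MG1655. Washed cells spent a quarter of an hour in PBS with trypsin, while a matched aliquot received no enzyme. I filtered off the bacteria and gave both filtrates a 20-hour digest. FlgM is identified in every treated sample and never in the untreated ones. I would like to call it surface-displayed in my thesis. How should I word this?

I would write: "FlgM, a soluble exported regulator, showed protease-dependent recovery from washed cells." Your result does not establish display.

The stronger claim needs secreted proteins to reach both filtrates equally, and they need not. Cells resting briefly in buffer can give no detectable FlgM, while added protease alters what leaves the cells or what survives handling. Your matched digest argues against undigested FlgM hiding in the control, but it cannot restore protein that was never released or was lost on the filter.

Go back to the full table and assign anchored, secreted or cytoplasmic status from existing knowledge, then compare conditions within each class. Examine elongation factor Tu and ribosomal proteins in every sample to see whether leakage could explain FlgM.

If the cause matters to your thesis, spike intact FlgM into a control before filtration, try inactivated trypsin, and immunoblot pellets and supernatants. These are proposed checks, as the mechanism is unresolved and the expectation for E. coli is inferred from limited Salmonella work. Avoid claiming new synthesis, a fold change or zero secretion without enzyme.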